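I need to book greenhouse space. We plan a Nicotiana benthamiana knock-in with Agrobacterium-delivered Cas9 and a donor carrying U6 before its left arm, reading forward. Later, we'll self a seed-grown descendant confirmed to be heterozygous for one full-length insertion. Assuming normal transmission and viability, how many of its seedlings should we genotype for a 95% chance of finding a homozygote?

Chimerism is the usual worry, but a parent grown from seed inherits the allele in every cell.

Your donor does commit you to one arrangement of a part whose usefulness can depend on where it sits. That matters whenever the outcome depends on how often insertion happens. For unknown reasons, a left-end U6 can give no gain where a backward-reading one at the right end gives about fourfold, which is why both are worth trying when making a line.

Your calculation, however, starts from a confirmed heterozygote. It may be harder to obtain with this donor, but its allele will segregate the same way however rare the original event was.

Use the ordinary Mendelian figure. Each seedling has a one-in-four chance of being homozygous, and ln(0.05)/ln(0.75) is about 10.4. Book space for 11 seedlings, and genotype each for both the inserted and the unmodified allele.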